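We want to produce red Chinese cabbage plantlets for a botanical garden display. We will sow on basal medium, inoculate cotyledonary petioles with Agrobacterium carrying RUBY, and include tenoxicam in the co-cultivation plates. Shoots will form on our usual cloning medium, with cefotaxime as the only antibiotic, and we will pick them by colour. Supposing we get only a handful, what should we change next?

Most people would blame harsh selection, but you use neither kanamycin nor hygromycin, so that can be set aside.

I would look instead at the order of events, because the tissue meets its stress and its protection together. An intervention that quiets a defensive reaction may achieve little unless it is already acting when that reaction is triggered.

For you, the trigger is inoculation, which itself suppresses shoot formation. Tenoxicam probably has to quiet the seedlings' immunity beforehand, although nobody has established that mechanism. As planned, it should leave your yield unchanged, and you might wrongly decide that the variety is a poor regenerator.

Sow the next batch on medium containing 50 µM tenoxicam, and drop it from all subsequent plates. This is the stage at which it helps Chinese cabbage, and neither co-cultivation nor shoot induction is a substitute. The evidence is slim, but hope for about a third more shoots in total, with only a small fraction of all shoots being red. Then adjust the cloning medium, since infected petioles tend to want more auxin. Leave cytokinin alone, compare your current NAA with several higher levels on inoculated explants, and keep whichever gives the most shoots at 25–30 days.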